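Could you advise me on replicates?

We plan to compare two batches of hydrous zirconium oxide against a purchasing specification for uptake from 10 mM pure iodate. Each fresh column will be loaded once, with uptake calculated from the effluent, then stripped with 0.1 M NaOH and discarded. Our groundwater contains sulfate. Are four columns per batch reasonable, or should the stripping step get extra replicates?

Loading from a strong, clean solution can leave material bound more stubbornly than it would be in service, which misleads anyone forecasting recovery. Here, expect 12–20% of the iodate to resist alkali, although that residue largely vanishes with more dilute, sulfate-bearing feed and cannot be carried over as a percentage or an amount per gram.

To distort your comparison, however, it would have to enter your measurement. You finish measuring before stripping begins, and no column is reused.

Four per batch is a reasonable start, with no extra stripping replicates. Alternate the batches in run order and load until the effluent settles at the feed concentration. Sum the concentration drop times volume over all fractions, divide by sorbent mass, and compare each batch's mean and confidence interval with the specification.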